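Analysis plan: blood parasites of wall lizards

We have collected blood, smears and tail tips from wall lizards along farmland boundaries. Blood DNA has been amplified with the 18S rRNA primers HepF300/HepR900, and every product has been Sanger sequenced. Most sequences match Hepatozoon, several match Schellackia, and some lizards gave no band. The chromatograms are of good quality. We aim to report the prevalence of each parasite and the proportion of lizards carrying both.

Every lizard with a Schellackia sequence will be scored as "Schellackia present, Hepatozoon undetermined." Although these primers were designed for Hepatozoon, they favor eimeriorinids (Schellackia and Lankesterella) in mixed infections. The favored product can dominate so completely that the trace looks clean. Assigning one parasite per sequence would therefore undercount both Hepatozoon and co-infections.

1. We will use blood extracts for all further tests, because tail tips reveal fewer infections. Either salt or kit extraction is suitable.

2. We will retest every undetermined lizard with the hemogregarine-specific HEMO primers or melt-curve qPCR. Gamonts on its smear will also establish hemogregarine infection. Since smears miss light infections, "not detected" will require a negative independent molecular test.

3. If funds permit, qPCR will cover all lizards, including those without bands. Light infections may account for more missed cases than masking does.

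4. For qPCR, we will dilute DNA to 10 ng/µl, include plasmid standards from 5 to 500,000 copies, and place the cutoff where replicates begin to differ by more than one cycle.

5. We will calibrate melt peaks with our own controls and verify any second peak by sequencing. Mixed samples will be excluded from intensity estimates because both products fluoresce.

6. We will cross-tabulate the methods for each parasite and accept any verified positive. With P positive and U unresolved among N lizards, detected prevalence will be reported as P/N to (P+U)/N. Lizards verified for both parasites will count as co-infected.

The co-infection figure will be treated as a minimum. Any of these methods can miss eimeriorinids, and the qPCR primers may favor Hepatozoon. Evidence for masking is limited and its strength is unmeasured, so we will also amplify and sequence known mixtures to see how our assay behaves.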